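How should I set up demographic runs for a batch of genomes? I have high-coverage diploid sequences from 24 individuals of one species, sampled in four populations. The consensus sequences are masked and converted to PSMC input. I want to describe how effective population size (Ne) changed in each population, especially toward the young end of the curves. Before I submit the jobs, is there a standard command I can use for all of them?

Run each genome with three time-interval patterns, then choose the pattern separately for each individual. Keep everything constant except `-p`:

- `"4+25*2+4+6"`
- `"2+2+25*2+4+6"`
- `"1+1+1+1+25*2+4+6"`

PSMC sometimes greatly inflates one recent interval, which looks like a boom and crash. Splitting the first interval, as the last two patterns do, can remove that peak, but it can also put one into a previously clean curve. The outcome varies within a species, so a single command may repair some samples and spoil others. Always include the unsplit run, because both split runs could share an artifact.

Once the jobs finish, do the following.

1. Overlay each individual's three curves and look for one recent interval far above its neighbors. If it vanishes under any pattern, it is probably false.
2. Keep the pattern that minimizes such spikes. You can score them as the interval's Ne divided by that of its higher neighbor, though no cutoff is validated. If all three are clean, unsplit is fine. Do not penalize broad rises or favor the history you expected.
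3. Check that older history agrees across patterns and that the chosen curves are similar within populations. Bootstrap each genome with its chosen pattern.
4. Leave a period unresolved if its spike survives all three runs. Discuss growth, structure or admixture only for features that span several intervals and withstand the comparison.
5. Report your rule and every genome's pattern, with the alternatives in a supplement. Confirm any recent difference between individuals under a shared pattern.

Adjusting mutation rate or generation time only rescales the axes and cannot cure a spike. Also, support for this procedure comes from one species, and the smoothest curve is not necessarily true. Cross-check the young end with SMC++, and distrust roughly the last thousand generations under any pattern.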